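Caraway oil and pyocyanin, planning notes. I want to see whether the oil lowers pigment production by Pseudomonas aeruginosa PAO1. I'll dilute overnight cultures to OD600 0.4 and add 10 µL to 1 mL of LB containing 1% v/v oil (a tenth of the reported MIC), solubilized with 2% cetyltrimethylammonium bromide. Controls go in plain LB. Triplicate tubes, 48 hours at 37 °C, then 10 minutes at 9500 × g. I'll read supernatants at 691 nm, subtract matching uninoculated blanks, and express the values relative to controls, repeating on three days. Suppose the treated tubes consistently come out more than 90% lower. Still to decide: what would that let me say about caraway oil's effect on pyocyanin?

A cell entering the treated tube meets 2% cetyltrimethylammonium bromide (CTAB), roughly 55 mM of a cationic antiseptic. Within minutes, this binds its lipopolysaccharide and disrupts its membranes. P. aeruginosa tolerates such compounds unusually well, but selective cetrimide agar contains only about 0.03%, some seventy times less. Oil and broth components will bind some detergent, but are unlikely to protect a few million cells from that excess.

The inoculum will therefore probably die or fail to grow, never reaching the density at which quorum sensing induces pyocyanin. Controls in plain LB will grow and make pigment normally. A mild solubilizer might merely shift pigment production, but CTAB can account for the entire decrease. Keeping the oil at a tenth of its MIC says nothing about the mixture's toxicity, and uninoculated blanks cannot reveal killing.

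The result would support no conclusion about caraway oil, since CTAB alone would probably give the same reduction of more than 90%. The experiment should be repeated with a tolerated vehicle, such as 0.5% DMSO or dilute Tween, matched in the controls, with growth curves and viable counts. Less pyocyanin than in the vehicle control, at comparable growth, would then support an effect of the oil on production.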